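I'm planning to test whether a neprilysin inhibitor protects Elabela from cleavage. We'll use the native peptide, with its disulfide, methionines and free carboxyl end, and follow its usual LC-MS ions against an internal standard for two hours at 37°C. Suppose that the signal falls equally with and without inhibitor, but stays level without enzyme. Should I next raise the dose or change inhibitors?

Both moves assume that whatever stops giving your one signal has been destroyed. But an assay built around a single form also goes quiet when its target takes another. Mice can have transmissible prion disease and still pass standard tests, because they lack the particular protease-resistant protein signal being sought.

Your usual ions would likewise miss Elabela with oxidized methionine, which can reach nearly half the peptide in such an incubation without detectable cleavage. You might discard a good inhibitor when there was no cutting to prevent. A level blank wouldn't exclude this, since the enzyme preparation may affect oxidation.

Start with full scans of the initial and final aliquots, seeking fragments and full-length peptide at +16 and +32 Da. Those oxidized forms are uncleaved, so record them in all samples and add their areas to the unmodified peptide's before normalizing. If the uninhibited total stays flat without fragments, while angiotensin II is cleaved in parallel, report Elabela as resistant and test your inhibitor on angiotensin II.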